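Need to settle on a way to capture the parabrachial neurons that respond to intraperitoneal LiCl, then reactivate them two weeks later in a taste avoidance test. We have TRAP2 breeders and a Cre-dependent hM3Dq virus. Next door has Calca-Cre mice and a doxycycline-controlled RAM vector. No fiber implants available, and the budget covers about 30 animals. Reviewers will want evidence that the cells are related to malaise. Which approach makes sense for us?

Use TRAP2 with your hM3Dq virus. It selects cells by their LiCl response, expression lasts, and no implants are needed.

1. Inject 200 to 300 nl per side into the lateral parabrachial nucleus. Allow three weeks, habituating mice to IP injections during the last.
2. Give 0.15 M LiCl at 20 ml/kg in the home cage, followed by 4-OHT at 50 mg/kg about 30 minutes later. Avoid novel foods that day.
3. Pilot four mice, two LiCl and two saline, to confirm differential labeling. If both label heavily, try later 4-OHT so the response to the injection itself can fade, checking that LiCl labeling holds up. Then run ten LiCl-tagged, eight saline-tagged and eight LiCl-tagged mice without hM3Dq, ideally with a fluorophore-only virus.
4. Train mice on scheduled drinking. Two weeks after tagging, offer novel 0.1% saccharin for 30 minutes, then give everyone CNO at 1 mg/kg. Pair twice, 48 hours apart, and run a drug-free two-bottle test two days later.
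5. For malaise evidence, measure CNO-induced feeding suppression afterward. Finally, perfuse 90 minutes after LiCl or saline and quantify Fos overlap with tagged cells. Add Calca in situ hybridization, since CGRP antibodies often show somata poorly.

Calca-Cre is the best fallback if pilot tagging is sparse. Those neurons are established drivers of taste aversion, but you would be testing a cell type that also responds to other threats. RAM suits shorter delays, because its expression fades once doxycycline resumes.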